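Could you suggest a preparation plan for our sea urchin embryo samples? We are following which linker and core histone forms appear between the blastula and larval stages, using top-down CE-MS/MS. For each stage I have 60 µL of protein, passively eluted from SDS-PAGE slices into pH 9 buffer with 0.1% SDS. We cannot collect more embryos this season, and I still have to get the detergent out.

Precipitate each eluate by slowly adding 20 µL of 100% (w/v) trichloroacetic acid (TCA), before any acetone touches it. This gives 25% TCA and keeps H1 recoverable. Standard acetone precipitation from your alkaline buffer could erase the H1 signal and introduce +98 Da satellites resembling developmental modifications, even if done quickly on ice.

Invert, chill on ice for 30 minutes, and pellet at 10,000 × g for 10 minutes. Discard the liquid and give the acidified pellet two washes with 500 µL of ice-cold acetone, spinning at 16,000 × g for 5 minutes each. Keep all spins at 4 °C. Air-dry for 20 minutes, dissolve in 100 µL of LC-MS water, and vacuum-dry. Reconstitute the acetone-free protein in 50 mM ammonium acetate, pH 9.

The procedure has had little testing on gel eluates, so rehearse with a five-histone standard at a matching load. Follow each band's recovery on a gel, and check against unprocessed spectra that H1 persists without added satellites. Since TCA favors H1 over H4, adjust comparisons between families for recovery.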